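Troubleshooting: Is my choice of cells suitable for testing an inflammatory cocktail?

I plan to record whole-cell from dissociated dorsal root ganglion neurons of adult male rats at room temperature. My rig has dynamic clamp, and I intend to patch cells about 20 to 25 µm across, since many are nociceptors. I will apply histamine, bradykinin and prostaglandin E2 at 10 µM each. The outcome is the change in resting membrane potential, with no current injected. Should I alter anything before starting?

Check which quantity you are measuring, because that decides whether cell size is a concern.

Size matters when the outcome is the least virtual sodium conductance, per unit capacitance, that allows repetitive spiking. This cocktail cuts that threshold by roughly half to two-thirds in medium–large neurons, but by a third or less in small ones. Someone patching only small cells can easily miss the shift, so that experiment usually calls for cells above 30 µm.

Your outcome is resting potential. The mediators depolarise both size classes, so small neurons show the response you are looking for. You do not need to find rheobase or add a virtual conductance.

Let each cell settle, and record its resting potential with no holding current. Apply the cocktail, record again, and subtract the baseline voltage from the voltage during exposure. A positive difference is a depolarisation. Run solvent-only recordings over the same period to account for drift, as you normally would. Go ahead with the 20 to 25 µm cells.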